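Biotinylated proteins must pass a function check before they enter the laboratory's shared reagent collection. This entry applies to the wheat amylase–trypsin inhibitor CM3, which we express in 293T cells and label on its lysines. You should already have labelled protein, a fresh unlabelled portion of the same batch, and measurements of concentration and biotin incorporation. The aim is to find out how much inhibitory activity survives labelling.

1. Select α-glucosidase as the test enzyme, because it has the best support for this subunit from this host. Even unlabelled human-cell CM3 can fail to inhibit α-amylase and trypsin, as can Pichia-derived 0.19, CM1 and CM3. With those enzymes, you could blame biotin for removing an activity that was never present.
2. Desalt both portions into 100 mM phosphate, pH 6.8, and remeasure protein. Tris left from quenching would otherwise mimic an active inhibitor.
3. Give 50 µL of each dilution 10–15 minutes at 37 °C to bind 50 µL of yeast α-glucosidase at about 0.1 U/mL. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and track 405 nm for 20 minutes.
4. Remove background by subtracting no-enzyme slopes, and fit 1 − (sample rate / buffer rate) against dose.
5. Accept the run only if unlabelled CM3 inhibits dose-dependently, acarbose inhibits and mock-purified material does not. Published support is scant, and another enzyme source may be needed.
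6. Record 100 × IC50(unlabelled) / IC50(labelled), so that a doubled IC50 reads as half the activity.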